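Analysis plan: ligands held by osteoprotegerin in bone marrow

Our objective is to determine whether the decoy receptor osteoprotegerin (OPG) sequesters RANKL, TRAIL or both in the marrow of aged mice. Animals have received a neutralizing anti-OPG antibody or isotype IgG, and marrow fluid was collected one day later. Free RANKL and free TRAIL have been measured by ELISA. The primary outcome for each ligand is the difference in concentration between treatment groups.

Neither outcome will be interpreted until we know whether the antibody displaces that ligand. A neutralizing antibody may release only one of a receptor's ligands, so comparing rises alone could miss an entire bound pool. Evidence for this behaviour is narrow, and we will test it for OPG directly.

Blocked, OPG-coated wells will be preloaded with each ligand separately at 2 ng/ml for two hours. With ligand maintained, wells will receive no antibody, isotype or anti-OPG for six hours, at doses spanning the expected marrow exposure. After washing, retained ligand will be detected with biotinylated antibody and streptavidin-HRP within the unsaturated range. Displacement will equal 1 − (anti-OPG signal / isotype signal), after background subtraction. Each ELISA must also be unaffected by anti-OPG and suppressed by excess OPG.

Three rules will apply.

- Displacement with a rise in marrow will support sequestration, without establishing pool size.
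- Displacement without a rise will suggest a small pool or rapid clearance.
- A flat level without demonstrated displacement will be declared inconclusive and will prompt direct measurement of that ligand's OPG complexes.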